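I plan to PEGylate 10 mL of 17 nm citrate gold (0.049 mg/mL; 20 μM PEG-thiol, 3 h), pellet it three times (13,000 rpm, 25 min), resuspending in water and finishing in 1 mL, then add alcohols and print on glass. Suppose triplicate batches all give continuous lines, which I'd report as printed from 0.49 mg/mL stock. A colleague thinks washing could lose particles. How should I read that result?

Let's follow the gold. We start with 10 mL at 0.049 mg/mL, or 0.49 mg, so finishing at 0.49 mg/mL in 1 mL assumes that we recover all of it.

We could first lose gold through aggregation if the coating were incomplete. However, we have roughly 1.6 nM particles and 20 μM PEG-thiol, or about 12,000 chains per particle. That is ample for coverage, so substantial aggregation is unlikely.

Next we spin. In a typical microcentrifuge, 13,000 rpm gives roughly 16,000 g. The PEG shell adds drag with little buoyant mass, and we can estimate that the particles travel roughly 2 to 4 cm in 25 minutes, depending on chain length. That is comparable to the liquid depth, so most should pellet, with little margin. Some stay suspended, some leave with the supernatant because the pellet is loose, and some remain on tubes and tips. Losing an illustrative 5 to 15% per spin leaves about 61 to 86% after three, or 0.30 to 0.42 mg/mL. To finish within 5% of the stated value, we would need better than 98% recovery every time.

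We then add alcohols, diluting the gold again, and print. A line can be continuous over a range of concentrations, so its appearance cannot tell us the recovery. Three batches handled alike can also lose the same fraction.

We can therefore conclude that the procedure reproducibly prints continuous lines, but your colleague is right that the stock is probably below 0.49 mg/mL. We should report it as "nominally 0.49 mg/mL, assuming complete recovery, before alcohol addition", or measure it. Comparing the absorbance near 400 nm of a tenfold dilution of the final stock with that of the starting sol gives the recovered fraction, which we multiply by 0.49 mg/mL.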